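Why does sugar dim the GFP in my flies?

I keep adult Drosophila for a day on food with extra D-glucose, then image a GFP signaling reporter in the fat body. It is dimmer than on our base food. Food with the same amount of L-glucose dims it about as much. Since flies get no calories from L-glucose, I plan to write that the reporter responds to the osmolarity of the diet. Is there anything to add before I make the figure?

Add a sorbitol group before you write that sentence. L-glucose asks whether the sugar must be metabolized. It retains the chemical reactivity of D-glucose and can be biologically active, so your flies could be responding to something both sugars do besides raising osmolarity.

From one batch of food, prepare vials with added water (W), D-glucose (D), L-glucose (L) or sorbitol (S), with all solutes equimolar. Image them together and split the change in mean fluorescence:

D − W = (S − W) + (L − S) + (D − L).

If effects add, the terms are osmotic, shared but nonosmotic, and specific to D-glucose. Give each a confidence interval, and test both glucoses directly against sorbitol. Similar dimming with all three supports your sentence. If sorbitol stays near baseline and both glucoses fall below it, glucose probably acts without being metabolized.

Flies and their microbes can use sorbitol, so follow an ambiguous result with an unrelated osmolyte. Evidence for L-glucose activity is limited and varies by readout, and these vials will show whether it applies to yours.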